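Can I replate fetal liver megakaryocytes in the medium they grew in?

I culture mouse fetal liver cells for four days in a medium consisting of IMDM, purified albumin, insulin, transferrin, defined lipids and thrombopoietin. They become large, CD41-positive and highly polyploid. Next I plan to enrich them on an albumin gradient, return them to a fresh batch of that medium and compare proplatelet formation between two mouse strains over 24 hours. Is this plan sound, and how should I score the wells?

Your plan is sound, and you can use the same medium.

Replating in growth medium can cost you proplatelets when that medium contains serum. Megakaryocytes must cycle to become polyploid, but they extend proplatelets almost entirely in G1. People who mature mouse cells in serum should therefore transfer them to serum-free DMEM as soon as they come off the gradient. This seems to hold them in G1, and more form proplatelets within a day. Even marrow cells respond without the hirudin they normally require. Not every laboratory finds a benefit, so if you ever adopt a serum-based recipe, check it by dividing at least three independent preparations between the two media.

Your ingredient list contains no serum, and purified albumin is not equivalent to it. The reason for changing medium is absent, so proceed as you intended.

1. Finish the four-day maturation on the same schedule for both strains.
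2. Enrich the megakaryocytes on the gradient and wash them gently, since large cells are easily damaged.
3. Resuspend them promptly in your fresh, warmed medium. Match cell density and thrombopoietin concentration across all wells.
4. Photograph the same fields every hour for 24 hours, with temperature and carbon dioxide controlled.
5. At each time point, divide the number of megakaryocytes bearing proplatelets by the total number of megakaryocytes and multiply by 100. Count each cell once, however many branches it has, and score without knowing the strain.
6. Record viability and raw counts. A strain that loses more round cells will otherwise look more productive than it is.
7. Stain representative wells to confirm that the extensions are beaded and rich in tubulin.

Repeat this with at least three independent preparations per strain, and treat the preparation as your replicate when comparing the curves.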